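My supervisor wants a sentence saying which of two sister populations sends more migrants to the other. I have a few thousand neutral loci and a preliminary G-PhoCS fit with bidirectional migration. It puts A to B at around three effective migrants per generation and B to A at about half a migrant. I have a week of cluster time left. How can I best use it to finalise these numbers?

Most people would extend the existing chain until its estimates look smooth. That cannot establish direction here. With Nm over roughly 1, well-behaved chains can settle on different magnitudes and opposite donors, probably because so much mixing erases the evidence of who sent whom.

Spend the week on three or more fresh seeds, plus replicate analyses of data simulated to match yours with known one-way and equal migration. Claim asymmetry only if your chains agree and the simulations return the truth. Otherwise, your sentence is: "Gene flow was high, and we could not resolve its direction or precise level."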